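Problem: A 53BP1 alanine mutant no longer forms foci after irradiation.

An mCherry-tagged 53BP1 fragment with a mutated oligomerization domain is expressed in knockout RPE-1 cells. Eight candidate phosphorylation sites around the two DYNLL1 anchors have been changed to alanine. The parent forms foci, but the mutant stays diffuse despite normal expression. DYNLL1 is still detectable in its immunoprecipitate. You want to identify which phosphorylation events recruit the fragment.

Most people would first restore any site within an anchor and blame the remaining defect on phosphorylation. However, DYNLL1 holds roughly eight residues. An alanine five residues upstream can weaken binding and compound damage at the second motif. Without oligomerization, detectable binding may be insufficient.

1. Protect each anchor, at least five residues preceding it, and a small downstream margin, including borderline positions.
2. Remake the mutant with alanines only outside these footprints. Avoid even conservative or kinase-recognition changes inside them.
3. Test protected sites separately, singly and combined, keeping the other footprint native in each single-motif test.
4. Quantify binding and foci against the parent and an anchor-disabled control. Keep oligomerization disabled, because an intact domain masks the defect.
5. Measure binding before and after irradiation. No change points towards a damaged binding site. That mechanism is likely but unproven, so compare unphosphorylated wild-type and mutant fragments too.

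If foci return, the sites still mutated are dispensable for foci. Losing foci and binding together does not establish a role for phosphorylation.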